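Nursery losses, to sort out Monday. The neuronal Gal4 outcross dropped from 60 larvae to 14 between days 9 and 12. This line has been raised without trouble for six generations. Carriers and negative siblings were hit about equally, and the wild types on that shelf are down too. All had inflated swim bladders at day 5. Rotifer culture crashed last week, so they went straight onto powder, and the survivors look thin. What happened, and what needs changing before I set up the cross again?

They most likely starved. Yolk runs out at around days 5 to 7, and larvae that fail to feed typically die at about days 10 to 12. That fits the rotifer crash and the thin survivors. With negative siblings and wild types dying too, I have no reason to blame the line.

Uneaten powder may also have fouled the water, so I'll check ammonia, nitrite, temperature and drip flow on that shelf, and siphon the debris. Clean readings and empty guts half an hour after feeding would point to food alone.

The survivors shouldn't wait until Monday. They need borrowed rotifers or paramecia now, plus freshly hatched Artemia for any big enough to take them.

Before repeating the cross, I'll restart the rotifers and get a week of steady harvests, with a separate backup culture. From day 5, I'll keep larvae in shallow, static water at about 2 to 5 ppt salinity so the rotifers stay alive, then start a slow drip and overlap with Artemia around day 10. If powder is ever the only option, I'll use a fresh grade under 100 microns in three or four tiny feeds a day, cleaning daily.

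I'll keep the parents until the replacements pass a month. If well-fed larvae still die in clean water, I'll ask the vet to examine some.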